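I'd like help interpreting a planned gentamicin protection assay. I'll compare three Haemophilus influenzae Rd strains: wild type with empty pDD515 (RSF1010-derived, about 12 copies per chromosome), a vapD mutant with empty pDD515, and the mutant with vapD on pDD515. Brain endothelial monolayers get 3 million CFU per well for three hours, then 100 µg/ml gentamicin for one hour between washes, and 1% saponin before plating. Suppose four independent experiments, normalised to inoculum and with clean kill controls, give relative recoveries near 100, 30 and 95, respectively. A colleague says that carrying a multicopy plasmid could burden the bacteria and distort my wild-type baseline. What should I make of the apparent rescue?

The obvious reading is that losing vapD cuts recovery of intracellular bacteria by about 70%, and that supplying the gene on a plasmid restores nearly all of it. That is the pattern you expect when the defect comes from the missing gene itself, since adding back vapD would not ordinarily repair an unrelated mutation or a disturbed neighbouring gene.

Plasmid burden could undo that reading if it fell unequally on the strains. Had you compared a plasmid-free mutant with plasmid-bearing strains, for example, you would have changed two things at once. Maintaining about twelve copies of a vector can have a real cost, and your wild type might give somewhat higher recovery without it.

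However, all three of your strains carry the same backbone, so that cost is already included in the 100, the 30 and the 95. If it lowered recovery by, say, a fifth, it would do so in each strain and leave the ratios unchanged. The most telling comparison, 30 against 95, does not even use the wild-type baseline. Those two strains share the mutation and the vector and differ only by the vapD insert. For burden to explain their difference, that small insert would have to relieve the vector's cost enough to triple recovery, independently of what VapD does, and happen to land at the wild-type level. There is no good reason to expect that. Any extra cost of expressing the insert would tend to weaken the rescue.

The straightforward interpretation holds, because your empty-vector strains already answer your colleague's concern. Provided the four experiments agree reasonably well, you can report essentially complete complementation, with vapD needed for normal recovery of viable bacteria from inside these endothelial cells at four hours.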